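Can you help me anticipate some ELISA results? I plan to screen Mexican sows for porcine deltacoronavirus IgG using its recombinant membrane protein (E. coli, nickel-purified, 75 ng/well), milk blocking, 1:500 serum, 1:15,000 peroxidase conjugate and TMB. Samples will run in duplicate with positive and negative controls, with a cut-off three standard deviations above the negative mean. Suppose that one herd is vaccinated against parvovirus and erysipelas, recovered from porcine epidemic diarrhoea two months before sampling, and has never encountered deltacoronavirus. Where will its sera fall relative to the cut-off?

I picture an IgG molecule from one of these sows, two months after porcine epidemic diarrhoea. It is probably still plentiful and survives ordinary serum handling intact. Diluted 500-fold, it enters a milk-blocked well and meets bacterially made deltacoronavirus membrane protein, probably partly unfolded and displaying mostly linear epitopes. To be counted, it must bind and then hold on through the washes and conjugate incubation.

Could an antibody raised against the diarrhoea virus do that? Both viruses have a membrane protein, but one is an alphacoronavirus and the other a deltacoronavirus, and those proteins share little sequence. Much of the sow's response targets spike and nucleocapsid, which are absent here. A short shared motif might hold a few antibodies, but they would need to be abundant and tightly binding to raise the signal at 1:500. I expect most such contacts to be lost during washing. Antibodies to parvovirus or erysipelas have no related target at all.

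I also picture an antibody against E. coli, which sows commonly carry, finding a contaminant from the nickel purification. With only 75 ng of purified protein per well, that should give modest background. Comparable negative sow sera would share it, so the cut-off would absorb it, although piglet or germ-free negatives could set the threshold too low.

I expect this herd's sera to fall below the cut-off, around the negative controls, with perhaps an occasional borderline animal. Neither the vaccinations nor the recent diarrhoea should make the herd read as deltacoronavirus-positive.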